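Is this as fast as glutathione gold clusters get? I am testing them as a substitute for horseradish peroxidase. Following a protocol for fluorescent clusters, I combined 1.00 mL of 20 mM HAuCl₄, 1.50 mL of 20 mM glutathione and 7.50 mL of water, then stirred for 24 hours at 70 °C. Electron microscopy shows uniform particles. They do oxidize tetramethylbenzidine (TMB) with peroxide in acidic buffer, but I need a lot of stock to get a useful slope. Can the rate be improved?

Yes, probably by a factor of about 30, if you grow them in base. The fluorescence protocol leaves the flask near pH 2, which produces good-looking clusters with weak catalytic activity.

Keep your gold and glutathione volumes, cut the water to 7.36 mL, and add 140 µL of 1 M NaOH last. Make sure the pH is about 10 before starting the 24 hours at 70 °C. Afterward, exchange three times into phosphate-buffered saline with 10 kDa centrifugal filters and pass the product through a 0.22 µm filter.

The high pH belongs only to the synthesis. Run the TMB reaction at about pH 3 with 1 M peroxide, since even neutral buffer slows it. Test an unadjusted batch alongside at the same gold concentration, and take the initial 652 nm slope minus the blank. Dilute if the curve bends early. Trust those rates, because size and ligand content will barely differ.

The evidence is limited, the mechanism is unsettled, and pH 10 may not be the optimum. A few small batches with different NaOH doses will show what works best for you.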